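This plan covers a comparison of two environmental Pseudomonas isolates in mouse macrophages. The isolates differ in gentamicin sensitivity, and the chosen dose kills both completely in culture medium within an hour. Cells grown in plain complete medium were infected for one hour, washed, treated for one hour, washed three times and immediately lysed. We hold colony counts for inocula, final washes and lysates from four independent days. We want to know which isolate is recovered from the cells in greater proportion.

Unequal drug sensitivity can distort such comparisons when an aminoglycoside stays on the cells for hours after the kill. Macrophages gradually take it in, and the more sensitive strain can then seem to survive worse. Here every well was lysed straight after a one-hour treatment. There was no maintenance period, so the standard uptake analysis applies and the experiment needs no extra arm.

1. We will convert colony counts to colony-forming units (CFU) per well, using the dilution, the volume plated and the total sample volume. The same countable range will apply to both isolates.

2. We will confirm that final washes contain few CFU relative to lysates, as a routine check that the recovered bacteria came from the cells. Wells with recorded contamination or monolayer loss will be excluded and listed.

3. We will calculate percentage uptake as 100 × lysate CFU / inoculum CFU. Each isolate's measured inoculum for that day will be the denominator, since suspensions of equal turbidity can hold different numbers of live bacteria.

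4. We will average replicate wells within each day. The day is the independent unit, because wells on one plate share their cells and bacterial culture.

5. We will take logarithms of the daily uptake values and compare the isolates with a paired t test. Back-transforming the mean difference and its 95% confidence limits will give the uptake ratio and its interval.

6. We will plot all four pairs beside that estimate, so that readers can judge how consistent the difference is between days.

The result will be reported as viable uptake, with no adjustment for gentamicin sensitivity. It describes bacteria that entered the cells and were alive at lysis. We will make no claim about later survival or multiplication, which these samples did not measure.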